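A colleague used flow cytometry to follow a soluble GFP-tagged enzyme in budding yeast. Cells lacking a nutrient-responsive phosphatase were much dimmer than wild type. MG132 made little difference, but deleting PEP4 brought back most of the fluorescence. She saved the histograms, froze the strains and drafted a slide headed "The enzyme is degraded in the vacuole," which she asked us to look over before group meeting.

The slide could name the wrong compartment, because this cytometer reports brightness without location. Removing Pep4 might alter nutrient signaling and switch off degradation elsewhere. That mechanism is untested, but even full recovery could be indirect.

She should image the double mutant with the vacuolar stain CMAC, seek vacuolar fluorescence and free GFP (about 27 kDa) in the mutant retaining Pep4, and compare phosphatase-treated and untreated extracts for altered phosphorylation. Vacuolar accumulation plus Pep4-dependent GFP release would justify her heading. Cytoplasmic recovery supports only "Loss requires Pep4, possibly indirectly."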